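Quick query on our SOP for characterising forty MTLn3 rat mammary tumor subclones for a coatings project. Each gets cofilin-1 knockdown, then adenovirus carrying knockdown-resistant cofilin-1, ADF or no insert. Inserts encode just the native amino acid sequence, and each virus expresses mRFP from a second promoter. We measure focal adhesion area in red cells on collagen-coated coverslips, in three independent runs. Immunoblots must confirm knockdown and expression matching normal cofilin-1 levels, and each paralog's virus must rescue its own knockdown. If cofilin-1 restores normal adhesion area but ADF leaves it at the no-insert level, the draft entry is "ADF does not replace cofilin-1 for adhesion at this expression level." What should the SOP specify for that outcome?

What is scored is adhesion area in red cells, and what is claimed is that ADF protein cannot do cofilin-1's job at a given abundance. A negative result would mislead if ADF were absent, defective or tested in a system incapable of rescue.

Red fluorescence alone proves only transduction, since mRFP has its own promoter. The required immunoblots close that gap by confirming expression at the normal cofilin-1 level. A blot does average over cells with different viral loads, but untransduced cells would dilute the signal, so the red cells are unlikely to contain less ADF on average than it indicates. Variation among red cells also applies to the cofilin-1 virus, which rescues under the same selection.

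Abundant protein could still be inactive. These small actin-binding proteins are sensitive to tags, particularly near the regulatory amino terminus, but the inserts encode native sequences and mRFP is not fused to them. Rescue of ADF's own knockdown further shows that its virus makes functional protein. If the cells phosphorylate ADF differently, or their pH favours one paralog, that is a real reason for failure to substitute and is compatible with the entry.

As for the assay, restoration by resistant cofilin-1 shows that the defect is reversible and due to the intended knockdown. The no-insert virus accounts for infection and mRFP, collagen is common to all arms, and three independent runs guard against a single poor preparation. Subclones may differ in endogenous ADF, but each has its own comparison. A larger dose of ADF might rescue, which the wording already allows.

The SOP should keep the drafted entry for any subclone giving that outcome with the stated controls passed: "ADF does not replace cofilin-1 for adhesion at this expression level." That reading is well supported and needs no further control.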